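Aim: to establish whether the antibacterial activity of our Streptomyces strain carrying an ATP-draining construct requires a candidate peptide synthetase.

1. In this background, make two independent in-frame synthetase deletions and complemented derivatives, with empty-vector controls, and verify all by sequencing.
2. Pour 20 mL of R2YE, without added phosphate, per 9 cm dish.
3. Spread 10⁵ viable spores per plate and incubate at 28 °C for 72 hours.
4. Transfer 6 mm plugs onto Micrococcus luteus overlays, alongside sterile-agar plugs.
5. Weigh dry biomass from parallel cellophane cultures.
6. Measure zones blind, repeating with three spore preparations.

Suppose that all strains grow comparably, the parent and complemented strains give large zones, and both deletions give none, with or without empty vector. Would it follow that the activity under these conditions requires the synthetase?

Deletion and complementation arguments work best in a stable background, and a strain that wastes ATP is under pressure to silence or lose the responsible construct. Could the deletions have lost activity that way during strain building? The complemented derivatives answer this, because they descend from the deletions and would inherit any such defect. Restoring the synthetase restores the zones in two independent lines, which also argues strongly against unrelated mutations or effects on downstream genes. The empty vector does not rescue, so the vector itself is not the explanation.

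Next I wonder whether a plug assay suits this activity. It needs a product that is made on agar, diffuses and inhibits the indicator. Some peptides diffuse poorly or need calcium, but the large parental zones show that whatever this activity needs is supplied. Sterile plugs cover inhibition by the medium. Low phosphate and ATP depletion could induce other antibiotics or acid production, yet if those were sufficient independently of the synthetase, the deletions should still give zones.

Growth on cellophane is not identical to growth on bare agar, and equal biomass does not guarantee equal developmental timing. Still, the strains are treated alike, and comparable growth makes general sickness a poor explanation for complete loss. Activity appearing later would not contradict a claim confined to 72 hours on this medium. The synthetase might also act indirectly, with its product triggering or assisting another antibiotic. That would matter for identifying the inhibitory molecule, but the enzyme would be required either way. Nor does the claim say that the ATP drain causes the activity, so it needs no construct-free comparison.

Yes, I would conclude with high confidence that the activity detected against Micrococcus luteus, in this background and under these conditions, requires the synthetase. The risk that any of these alternatives explains both the loss and the rescue is small, and I would go ahead as planned.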